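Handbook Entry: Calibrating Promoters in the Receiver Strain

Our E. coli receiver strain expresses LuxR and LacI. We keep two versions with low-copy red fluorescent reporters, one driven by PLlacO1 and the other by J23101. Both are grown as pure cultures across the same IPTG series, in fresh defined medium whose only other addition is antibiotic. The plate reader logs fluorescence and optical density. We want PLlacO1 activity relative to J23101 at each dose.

J23101 can be repressed when a cell contains both LuxR and its inducer AHL, and a reference grown that way inflates every ratio built on it. These cultures have LuxR, but they receive no AHL, and E. coli makes none of its own. That problem does not arise here, so treat the two strains alike and normalize as usual.

1. Confirm that the plasmids share their backbone, reporter, ribosome binding site and promoter–reporter junction. Differences in these parts would otherwise be mistaken for differences in promoter strength.

2. Keep the LuxR cassette in both strains. Making an extra protein can lower reporter output without slowing growth, so both should carry the same load.

3. Grow replicates of both strains on one plate with the same IPTG doses. This gives each test culture a reference that has experienced the same conditions.

4. Include wells of plain medium and of cells without a reporter. Use them to subtract background from optical density OD and fluorescence F, since background distorts weak signals most.

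5. Find the interval where the logarithm of OD rises linearly with time. This marks exponential growth, when expression is most comparable between cultures.

6. Calculate S = (dF/dt)/OD for each well and average it over that interval. This estimates reporter production per cell, whereas an endpoint reading also reflects the culture's history.

7. Calculate Relative Promoter Units as RPU = S(PLlacO1)/S(J23101), using the reference at the same IPTG dose. The ratio removes the instrument's arbitrary scale, and no repression correction or extra reference strain is needed.

8. Plot RPU against IPTG with the spread among replicates. Record the host, medium and temperature, and note that the reference carried LuxR without AHL, so that others can reproduce the calibration.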